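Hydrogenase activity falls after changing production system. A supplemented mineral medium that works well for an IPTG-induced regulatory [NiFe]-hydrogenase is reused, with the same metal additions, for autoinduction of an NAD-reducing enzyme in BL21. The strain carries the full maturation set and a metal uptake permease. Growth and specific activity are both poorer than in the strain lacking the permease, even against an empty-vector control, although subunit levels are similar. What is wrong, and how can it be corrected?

The likeliest problem is too much nickel for this system. An IPTG-induced regulatory hydrogenase can benefit from 100 µM even with a permease. For the Cupriavidus NAD-reducing enzyme in M9 autoinduction, about 1 µM can suffice, and with a permease 25 to 100 µM can lower both growth and activity. Surplus nickel may disrupt iron handling and iron-sulfur cluster assembly, on which this enzyme depends heavily. Similar subunit levels fit a cofactor defect, and the empty-vector control argues against simple plasmid burden.

The best dose differs between labs and systems for unknown reasons, so check it in yours. I would grow the permease and empty-vector strains side by side with 0, 0.1, 0.3, 1, 3, 10, 25 and 100 µM added nickel, plus the current dose. Hold iron constant at about 100 µM, count any nickel in the trace element stock, and measure final OD and specific activity. The pattern should separate the possibilities.

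- If growth and activity recover as nickel falls, overload is confirmed. Use the lowest dose giving full activity per litre, probably around 1 µM. Adding it around the onset of induction also spares early growth.

- If growth stays poor without added nickel, the permease itself is probably stressing the membrane, especially if it is strongly expressed throughout autoinduction. Move it to a weaker promoter or lower-copy vector. An inactive transport mutant would confirm this.

- If the defect persists until cobalt is omitted, the permease is importing that too, as some members of the family do. Leave cobalt out, since E. coli doesn't need it here. This is only worth testing if your trace mix contains it.

It also helps to compare H2-dependent NAD+ reduction with H2-dependent benzyl viologen reduction and NADH-dependent ferricyanide reduction. Losing the viologen activity points to the hydrogenase module, while losing the ferricyanide activity points to the flavin or clusters of the diaphorase module.

At low nickel the permease can give a gain that extra nickel alone won't. If no condition beats the control, drop it and use the control's own best dose. Should that strain also underperform, autoinduce at 22 to 25 °C for 36 to 40 hours to give maturation more time, sampling several harvest times because activity can fall late. IPTG induction at 18 to 25 °C is a last resort, as it can leave this enzyme inactive.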